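Maleimide labelling is meant to put one dye on one cysteine of a protein. If that cysteine is tied up in a disulfide, an overnight incubation attaches dye to amines, giving a convincingly fluorescent but incorrect probe.

Enzymatic digestion is meant to release the nucleosides of transfer RNA unchanged. Yet some modified uridines appear partly in a heavier form, probably created during cleavage, and so are undercounted. In both cases, the preparation does chemistry beyond its assignment.

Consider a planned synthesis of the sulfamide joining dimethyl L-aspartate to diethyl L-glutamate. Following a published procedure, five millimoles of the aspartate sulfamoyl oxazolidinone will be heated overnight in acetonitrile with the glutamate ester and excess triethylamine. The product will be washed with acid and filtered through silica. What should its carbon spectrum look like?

Prolonged forcing conditions give slow side reactions time to accumulate. Hot base is the counterpart of the lingering dye, and the two α-hydrogens offer it other places to react. Assuming a single product would overstate the yield of the L,L compound. Mass spectrometry, which exposes both biochemical errors, cannot reveal an inversion by mass alone.

Be prepared for two sets of signals, possibly of similar height, at the α, β and carbonyl carbons. This route can produce diastereomers, probably by reversible deprotonation, although the evidence is slight and predicts no ratio. Just 10% independent inversion at each centre would give 18% of the unwanted one.

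To avoid the suspected cause, heat the aspartate hydrochloride with 3.3 equivalents of sulfuryl chloride for 24 hours without base. Cool the crude sulfamoyl chloride in dichloromethane with 1.1 equivalents of the glutamate salt, add triethylamine, and stir for 30 minutes at room temperature. Measure the ratio before chromatography.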